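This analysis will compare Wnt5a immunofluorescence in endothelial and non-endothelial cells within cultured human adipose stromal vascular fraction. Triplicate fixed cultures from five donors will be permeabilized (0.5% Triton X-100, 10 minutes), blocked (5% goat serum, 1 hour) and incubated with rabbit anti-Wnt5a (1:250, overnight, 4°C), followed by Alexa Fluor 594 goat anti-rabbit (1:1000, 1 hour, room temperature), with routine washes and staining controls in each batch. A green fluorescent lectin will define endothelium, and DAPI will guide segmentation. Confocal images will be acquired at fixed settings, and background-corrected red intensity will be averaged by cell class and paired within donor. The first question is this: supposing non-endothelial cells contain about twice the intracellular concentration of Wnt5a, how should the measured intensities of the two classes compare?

Let's draw the chain from protein to pixel. We fix Wnt5a in place, open the membranes, bind primary antibody and then add fluorescent secondary. Both cell classes share the same well and reagents, so we expect a similar fraction of their epitopes to be labeled. A confocal section samples a roughly fixed volume, which makes mean intensity a reasonable measure of concentration, provided the detector is not saturated. Very thin cell edges can underfill that volume, but this matters much less over the cell bodies we segment around nuclei.

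Now we ask whether the secondary could stick nonspecifically. Let's give endothelium 100 units of true signal and the other cells 200. If we leave 10 units of background uncorrected in each, we get 210 over 110, or about 1.9. To pull the ratio down to 1.5, we need residual background as large as the entire endothelial signal. We have blocked with serum from the secondary's host species, diluted the secondary to 1:1000 and washed, and sticking on that scale would be obvious in routine staining controls. It is unlikely to change our answer.

We should also consider the lectin, since it labels only one class. If green fluorescence leaked into the red channel, endothelium would look too bright and the difference would shrink. However, a green dye is barely excited by the laser used for Alexa Fluor 594, and their emissions are well separated. With ordinary sequential acquisition, we expect negligible leakage.

So we should measure about twice the background-corrected mean red intensity in non-endothelial cells as in endothelial cells within each donor. Residual background may bring the ratio slightly below two, but the method should recover both the direction and the approximate size of the difference.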